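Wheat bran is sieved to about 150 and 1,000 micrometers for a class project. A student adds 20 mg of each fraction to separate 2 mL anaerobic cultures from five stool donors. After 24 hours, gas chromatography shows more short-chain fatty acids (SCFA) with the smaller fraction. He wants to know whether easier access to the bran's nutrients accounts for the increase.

Particles without food value can modestly increase SCFA, finer ones more, even after 24 hours in 5% glucose.

1. Why is his result inconclusive? Smaller bran changes both nutrient access and the physical habitat.
2. What should he add? He needs inert beads of both sizes at several masses, plus bead-free controls, all with the same donors and glucose level. Unfed cultures would hide the effect.
3. Can he assume beads will help? No, reports conflict, so he must check within donors. A fine-bead advantage at bran-like surface areas would suggest access is only part of the explanation.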